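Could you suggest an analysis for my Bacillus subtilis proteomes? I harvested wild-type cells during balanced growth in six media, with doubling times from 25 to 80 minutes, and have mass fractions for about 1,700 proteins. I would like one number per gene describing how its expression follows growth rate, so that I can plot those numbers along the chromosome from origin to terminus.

Start by gathering other laboratories' data. Slopes from your six media will reflect those media and your measurement errors, and many would change sign elsewhere. Your plot could look flat, or tilt the wrong way, despite a real gradient.

1. Find all wild-type, steady-state B. subtilis datasets covering a twofold or wider range of growth rates, ideally totaling dozens of conditions.
2. Match genes to one reference. Divide mass fractions by molecular weight and renormalize.
3. Fit ln(fraction) against growth rate for genes detected in at least half a dataset's conditions, using three or more points. Fit each dataset by itself, or laboratory offsets can pass for growth effects.
4. For genes present in most datasets, merge the slopes k using their standard errors: Σ(k/SE²)/Σ(1/SE²). Make sure no small dataset dominates through accidentally tiny errors.
5. Plot these values against position, and show each dataset's own trend and how often signs agree.
6. Rebuild the values from roughly 100 random selections of conditions at each of several sizes. If the correlation with position has not leveled off, noise is probably still weakening it.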